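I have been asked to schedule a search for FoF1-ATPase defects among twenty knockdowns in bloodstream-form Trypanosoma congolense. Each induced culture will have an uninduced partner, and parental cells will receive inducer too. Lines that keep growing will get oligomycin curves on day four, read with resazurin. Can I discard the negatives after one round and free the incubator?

The inducer might itself harm mitochondria, but the treated parental cells will show me that.

I am less happy about declaring a part sound because the cell copes. Wherever a small share of an activity gives the full outcome, big losses hardly register. Badly weakened bacterial signalling kinases can run a reporter normally, and repeating the measurement never exposes them.

My reporter is viability. In bloodstream T. brucei, the ATPase has a large reserve, and even heavy depletion only roughly halves oligomycin's EC50. If this species behaves similarly, I would throw away real hits.

In T. brucei the better probe is carboxyatractyloside, which stops the carrier delivering ATP to the enzyme. Shifts can exceed tenfold, though the evidence is slim and the explanation unsettled. I cannot assume that this transfers, so the first slot goes to a pilot of both drugs on a known subunit knockdown and parental cells, with and without inducer. I will span four orders of magnitude, reaching millimolar carboxyatractyloside, and discard nothing until one drug separates that control clearly from the scatter.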